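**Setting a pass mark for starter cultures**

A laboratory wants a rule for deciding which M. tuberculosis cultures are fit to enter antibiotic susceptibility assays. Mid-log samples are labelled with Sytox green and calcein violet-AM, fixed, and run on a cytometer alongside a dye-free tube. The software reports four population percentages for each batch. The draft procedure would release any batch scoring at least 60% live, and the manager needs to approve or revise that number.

Base the pass mark on a healthy reading of about 90–95% calcein-only, with no more than about 5% Sytox-only. The envelope does not keep calcein out, and fixation preserves both signals. Making allowance for such losses lowers the standard by 25–30 points and lets ageing cultures pass.

Establish your own range as follows.

1. **Label a young culture.** Freshly dissolve one vial of calcein violet-AM in 25 µl DMSO. Add 0.5 µl per 100 µl of dilute cells, plus Sytox to 0.2 µM. Keep dark at 37°C for an hour.
2. **Fix it.** Spin for two minutes at about 2,900 × g and resuspend in buffered 4% formaldehyde for 30 minutes. No extra wash is needed. Samples may leave containment only after local validation of inactivation.
3. **Acquire.** Use 405 nm with a 450/50 filter for calcein, and 488 nm with 530/40 for Sytox.
4. **Define live cells.** Keep over 95% of unstained events double-negative and take the calcein threshold from them. Extend the live polygon along the Sytox axis to enclose the entire untreated, dual-stained live cluster. Unstained quadrants can slice through it.
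5. **Define dead cells.** Outline dual-stained, heat-killed cells, and call the remaining upper region double-positive.
6. **Verify.** Check spillover with single stains, and confirm that mixtures of 0, 25, 50, 75 and 100% killed cells read accordingly.

Set the pass mark just below your healthy range. When a batch fails, inspect its gates and age first. Expect roughly three-quarters calcein-only at a week and 60% by day 11, with the difference mostly double-positive and colony counts still high.

These benchmarks rest on chemostat-derived H37Rv in one laboratory, so confirm them for other strains, media or clumpy cultures. In the subsequent drug assays, include age-matched controls at every sampling and keep plating, since calcein-positive cells may be unable to regrow.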